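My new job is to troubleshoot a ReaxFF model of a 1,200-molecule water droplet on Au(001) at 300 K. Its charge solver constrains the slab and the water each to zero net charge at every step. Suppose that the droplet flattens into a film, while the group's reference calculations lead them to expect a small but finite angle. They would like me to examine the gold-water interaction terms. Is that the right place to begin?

A flattened droplet on this surface makes me think about charge first. When ordinary EEM is applied across the whole cell with water parameters meant for ACKS2, Au(001) becomes strongly positive and the water takes the opposite charge within 100 ps. In that situation I would sum the charge on each phase and move to ACKS2 with matching parameters before believing any angle.

Here, though, each phase is held at zero separately. Net transfer between them is impossible, so it cannot be what spreads this droplet, and summing the charges would just return the constraint. Complete spreading needs no transfer anyway, as many fixed-charge models of water on gold show.

So the request makes sense. I will compute the model's water adsorption curves at several surface sites and molecular orientations, and compare them with dispersion-corrected DFT. I will fit to those energies rather than to a desired angle, since real clean gold may itself wet completely. I am keeping the charge setup and starting on the gold-water cross terms.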